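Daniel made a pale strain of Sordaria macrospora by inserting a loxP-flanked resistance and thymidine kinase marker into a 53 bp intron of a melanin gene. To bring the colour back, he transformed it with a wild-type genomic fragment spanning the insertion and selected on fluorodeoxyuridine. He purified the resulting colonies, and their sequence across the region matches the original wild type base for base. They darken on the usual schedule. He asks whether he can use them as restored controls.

Daniel can use these strains. The concern with a design like his arises when Cre removes the marker, because that reaction leaves one loxP site behind. Inside a short fungal intron, the remnant can reduce gene function even though the splice signals are untouched. A position about 7 bp upstream of the start codon is then preferable. Laboratories have had mixed outcomes with such scars, so anyone taking that route should check recovery directly.

Daniel restored the locus by homologous replacement with wild-type DNA. This removed both loxP sites along with the marker, as his sequence confirms. The intron is its original 53 bp again and contains nothing foreign that could interfere with expression. Wild-type colour is therefore the right expectation, and moving the insertion would gain him nothing.

He should finish with the ordinary checks for a restored strain. These are confirming antibiotic sensitivity and the absence of a cassette PCR product, and growing independent isolates alongside the wild type and pale parent. He can then score pigmentation against the wild type as planned.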